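What else comes along when a compartment is isolated? Cytosol prepared by gently opening cells and spinning at moderate speed still contains small transport vesicles. Proteins shut inside them are measured with the rest, so the amount free in the cytosol is overstated.

Likewise, a dissected lymph node carries its capsule and attached vessels. Bacteria trapped there form colonies when the node is ground and plated, exaggerating entry into the immune tissue. In each case, the sample has wider borders than its label implies.

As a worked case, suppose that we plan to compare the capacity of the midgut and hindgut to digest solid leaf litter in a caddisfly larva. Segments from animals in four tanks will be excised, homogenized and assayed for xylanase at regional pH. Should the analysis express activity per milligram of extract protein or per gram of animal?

Before choosing a denominator, examine the borders of the numerator. Litter occupies the lumen, but a segment includes the wall, the counterpart of the vesicles and the capsule. Its enzymes may never encounter solid food. In one wood-feeding beetle, they supply most midgut activity and reverse the ranking of the regions. A false midgut advantage is only a possibility in caddisflies, but neither denominator would remove it.

The contents must be assayed apart from the wall to find out. A harder spin cannot sort enzymes already mixed, so separate them at dissection. Open each segment and any peritrophic membrane in about 100 µL of cold buffer, and rinse without scraping. Assay soluble and pellet extracts of each fraction. Lumen plus wall should roughly equal the activity of intact segments from other animals. Then divide luminal totals by body mass, and compare regions within replicates.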